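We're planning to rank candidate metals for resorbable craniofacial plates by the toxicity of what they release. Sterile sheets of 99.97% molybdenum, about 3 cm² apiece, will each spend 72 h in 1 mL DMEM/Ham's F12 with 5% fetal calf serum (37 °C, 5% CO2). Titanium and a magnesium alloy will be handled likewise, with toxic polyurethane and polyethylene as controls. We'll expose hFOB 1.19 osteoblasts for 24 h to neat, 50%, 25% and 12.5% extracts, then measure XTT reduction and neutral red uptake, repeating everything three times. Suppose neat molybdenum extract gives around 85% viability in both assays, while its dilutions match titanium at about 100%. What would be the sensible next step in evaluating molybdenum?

I first wonder what the medium does to molybdenum besides extracting it. Oxygenated medium converts the metal and its surface oxide to molybdate, releasing acid. Corrosion at roughly 10 µm a year would give a few millimolar molybdate here, with twice as many protons. Bicarbonate under 5% CO2 should absorb that with a modest pH shift. Serum binds molybdate weakly, and the roughly 1 mM calcium could precipitate only part of it, so the cells should meet most of what dissolves. Magnesium is the likelier one to disturb pH, in the alkaline direction.

Could the extract fool the dyes? Reduced molybdenum oxides can be blue and might add absorbance or reduce XTT, while acidity lowers neutral red uptake. But colourless, fully oxidised molybdate dominates in aerated, near-neutral medium, and the extract is normally removed before neutral red is added. To hide substantial killing, interference would have to lift two chemically different assays to the same 85%, which I find unlikely.

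I would therefore take the result at face value, provided the controls behave. Molybdenum has at most a mild effect when neat, stays above the usual 70% viability threshold, and matches titanium on dilution. It should advance as non-cytotoxic under these conditions. The sensible next step is a small animal implantation study at a craniofacial bone site, alongside titanium and the magnesium alloy, measuring degradation, bone healing, local inflammation and molybdenum in blood, kidney and liver. I would follow it for many months, because molybdenum resorbs slowly.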